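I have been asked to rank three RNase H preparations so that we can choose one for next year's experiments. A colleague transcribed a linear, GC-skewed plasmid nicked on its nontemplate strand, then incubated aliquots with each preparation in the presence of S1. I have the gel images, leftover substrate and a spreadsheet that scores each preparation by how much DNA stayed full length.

That score could rank our best enzyme last. The nicked strand may fold on itself, so efficient RNA removal can uncover template and increase S1 breakage. I will rank by loss of the S9.6 supershift instead. To interpret the cutting, I will repeat the simultaneous digests beside unnicked, untranscribed and single-enzyme controls, using S1 that barely cuts bare nicks. A fragment ending at the nick plus a downstream smear, requiring nicking, transcription and both enzymes, would indicate gaps. Evidence comes from only one region, so our substrate needs this check.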